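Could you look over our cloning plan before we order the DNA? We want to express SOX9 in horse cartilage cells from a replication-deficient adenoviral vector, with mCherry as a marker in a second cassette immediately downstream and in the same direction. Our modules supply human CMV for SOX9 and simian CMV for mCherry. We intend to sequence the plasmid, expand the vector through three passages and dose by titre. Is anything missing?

Replace simian CMV with human EF1α, and use different polyadenylation signals. Although only about 61% identical, the two CMV promoters can recombine, and three passages may leave hardly any SOX9. You would still see a correct plasmid, a healthy titre and red cells. The evidence is narrow, so verify the redesigned vector too. Digest DNA from the final purified stock alongside the plasmid, checking for new bands or a weakened SOX9 fragment. Before dosing, measure SOX9/backbone by quantitative PCR and divide by the plasmid's ratio. Rebuild if that falls well below one.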